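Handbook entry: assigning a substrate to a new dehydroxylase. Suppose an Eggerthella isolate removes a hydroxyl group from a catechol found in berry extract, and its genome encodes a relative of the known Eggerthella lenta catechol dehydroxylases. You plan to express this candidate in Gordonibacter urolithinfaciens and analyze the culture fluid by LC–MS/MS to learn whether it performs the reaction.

1. Read the entire locus, including the ends of any tandem array, because shared accessory genes can sit there.
2. List every accessory gene, even those that seem irrelevant or are not induced. Annotation and induction both miss required genes.
3. Clone that whole set with the subunits and regulators. The E. lenta dopamine and catechin enzymes are inactive in this host without theirs. The requirement is unproven for relatives, but several work when transferred this way.
4. Assay beside the donor and an empty-vector control. Assign the substrate if product formation depends on the insert.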